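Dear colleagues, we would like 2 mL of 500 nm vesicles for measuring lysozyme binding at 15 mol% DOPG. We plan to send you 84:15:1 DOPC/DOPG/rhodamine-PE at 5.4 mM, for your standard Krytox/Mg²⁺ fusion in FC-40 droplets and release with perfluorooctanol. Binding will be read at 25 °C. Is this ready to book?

Thank you. One concern is that you specify what goes in, while we return only what separates from the oil. Partial recovery can strip out some components and spare others. Crab physiologists meet this when a dissection misses one small region of an organ, losing most of one hormone but little of another.

In our process, DOPC and rhodamine-PE come through about a third as well as DOPG, with the oil their suspected destination. You would be attributing to 15% DOPG the binding of a more negative membrane containing 33–40%.

Please book a pilot first. We will run LC-MS with internal standards on input and product, divide your target fractions by the relative retentions, and renormalise. Expect a recipe near 93.4:5.5:1.1. That adjustment is unproven, so we would bracket it with 4%, 6% and 9% DOPG and confirm the final composition before you add protein.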